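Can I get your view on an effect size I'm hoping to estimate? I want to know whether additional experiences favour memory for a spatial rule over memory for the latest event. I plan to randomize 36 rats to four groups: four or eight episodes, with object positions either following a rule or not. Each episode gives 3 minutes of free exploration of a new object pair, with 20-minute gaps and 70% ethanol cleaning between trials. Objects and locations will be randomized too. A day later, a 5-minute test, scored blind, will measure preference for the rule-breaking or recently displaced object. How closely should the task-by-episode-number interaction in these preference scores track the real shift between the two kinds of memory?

This kind of test relies on rats spending longer with an object whose position conflicts with what they remember. With a rule, preference for the rule-breaking object reflects memory accumulated across episodes. Without one, preference for the displaced object reflects memory for the latest arrangement. The interaction asks whether going from four to eight episodes changes those preferences differently.

Because exploration is voluntary, rats will get unequal exposure during learning. To create a false interaction, though, those differences would have to be systematic and large enough to alter next-day memory. Randomizing rats, objects and locations turns individual curiosity and object appeal into noise. Every episode offers the same 3 minutes, and fresh objects and 20-minute breaks help sustain interest. Any general decline over eight episodes is shared by both tasks. It could weaken encoding of the final event somewhat, but a collapse in exploration of new objects is unlikely, and your training times would make one obvious. I would keep the free-exploration design.

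The interaction should therefore track the direction of the real shift without important bias from exploration. If extra episodes favour the rule, preference should increase in the rule groups relative to the no-rule groups, where it should stay level or fall. Estimate it as the eight-minus-four difference with the rule, minus the same difference without it, and report it in preference units.

How close your particular estimate comes will depend mainly on sampling noise. With nine rats per group, its standard error is about two-thirds of the within-group standard deviation. If that deviation is roughly 0.2 on a discrimination index running from −1 to 1, the 95% interval will be about ±0.27. You should get a fair but coarse estimate, able to reveal a large shift while leaving a modest one unresolved.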